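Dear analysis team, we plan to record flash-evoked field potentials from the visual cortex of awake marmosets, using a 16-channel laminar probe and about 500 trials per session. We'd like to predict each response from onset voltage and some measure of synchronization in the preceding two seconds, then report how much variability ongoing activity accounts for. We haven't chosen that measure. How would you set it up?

The open choice is how to condense a spectrum into one value, and the tempting answer is a published formula from some other preparation. Frequency limits encode where the interesting variation lay for the people who set them. Where it lies somewhere else, the formula throws part of it away and makes the relationship look weak.

The formula you will meet most often divides 1–5 Hz power by 1–50 Hz power, and it originates in anesthetized recordings. In awake mouse barrel cortex it forfeits about a third of the attainable variance explained, probably because waking states differ over a much broader range. Your animals are awake too, so we suspect it would understate the role of ongoing activity. We can't promise that for marmoset visual cortex, or assume that the band of roughly 1–27 Hz that suits mice will transfer.

We would let each recording choose its numerator. Start with one channel near layer 4 and reserve 30% of trials. Keep 1–50 Hz as the denominator, and build candidate numerators with several lower limits from 1 Hz and upper limits from 5 to at least 40 Hz. Fit each with onset voltage and select by five-fold cross-validation within the training set.

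Then compare the selected band with 1–5 Hz on the reserved trials. A real advantage should exceed two resampling standard errors, and shuffled trials should show no predictive power. Settle this before bringing in the other channels, and name the band when you report the result.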